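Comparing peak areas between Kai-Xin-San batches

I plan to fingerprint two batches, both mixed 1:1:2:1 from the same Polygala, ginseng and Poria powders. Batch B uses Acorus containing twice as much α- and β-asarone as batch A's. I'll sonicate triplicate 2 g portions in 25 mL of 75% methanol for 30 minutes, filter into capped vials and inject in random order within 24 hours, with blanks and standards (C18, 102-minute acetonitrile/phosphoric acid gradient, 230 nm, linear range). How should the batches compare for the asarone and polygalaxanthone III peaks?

Let's start with what goes into the flask. Each 2 g portion holds 0.4 g of Acorus, or 0.8 g if it is the double part of the ratio. If we assume roughly 1–2% asarones, we have about 4–16 mg in 25 mL, or 0.2–0.6 mg/mL. Could the richer batch saturate the solvent and compress the difference? Asarones dissolve readily in 75% methanol, so we should be well below that limit. Thirty minutes of sonication may leave some behind, but the same fraction should remain in both batches, preserving the ratio. A 10 μL injection would carry only a few micrograms, and the detector response is linear.

Next we can set the queue against the rate of loss. At about two hours per run, including re-equilibration, six samples take 12 hours, leaving room for about six blanks and standards within the day. Could the later vials change while they wait? Asarones come from a volatile oil, but they boil near 300°C and will stay overwhelmingly in solution in a capped vial. Strong light can isomerise them, but that should be slow inside an autosampler. Polygalaxanthone III is a nonvolatile C-glycoside, and it meets the acid only during its run. Any haze that forms on cooling is likely to be polysaccharide, since these analytes are dilute and soluble.

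To erase a twofold difference, we would need to lose half the asarone from B alone. We would expect a few percent at most, as a rough estimate, and random injection order spreads that across both batches.

We should therefore see α- and β-asarone peaks each about twice as large in batch B as in batch A. Polygalaxanthone III comes from the same amount of the same Polygala powder, so its area should be about equal in the two batches. The plan is sound as written.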